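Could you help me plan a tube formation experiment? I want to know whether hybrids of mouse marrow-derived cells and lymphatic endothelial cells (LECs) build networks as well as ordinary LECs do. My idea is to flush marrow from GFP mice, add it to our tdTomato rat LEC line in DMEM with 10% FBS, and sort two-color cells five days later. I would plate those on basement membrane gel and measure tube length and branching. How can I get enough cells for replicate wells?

Take the serum out once the co-culture has attached, and differentiate the marrow beforehand. Continuous 10% FBS leaves few candidates, and fresh marrow gives little signal. With both changes, about a tenth of the LECs become double-positive, though that may not extend to every rat line.

Start the marrow on fibronectin-coated dishes with 10 ng/mL CSF-1 for three days. Give the adherent cells another three days with CSF-1 plus either IL-4 or IL-10, each at 10 ng/mL. You can use 3 nM LPS in place of the interleukin.

Next, combine 50,000 of these cells with 50,000 LECs per well of a 12-well plate, in 1 mL of DMEM with 10% FBS. After overnight attachment, wash three times with DPBS. Add low-glucose DMEM containing no serum and 1% BSA of a low-endotoxin, fatty-acid-free grade, and culture for five days. I would resist using endothelial growth medium at this stage, as it may not maintain the signal.

Before a large sort, run one small plate of co-cultures and LECs alone, each in BSA medium and in 10% FBS. Finish with Hoechst and a viability stain, count the live LECs and double-positive cells in each well, and view 50–100 double-positive cells against the starved LEC controls. You want both colors throughout a shared cytoplasm with multiple intact nuclei. Should starvation kill LECs, you could end up sorting macrophages full of red debris and blaming their poor networks on fusion.

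If you see only red spots or vacuoles, or a higher percentage without more cells, accept only verified hybrids and try fewer days of starvation or a little serum. If BSA gives more double-positive cells and most look fused, sort a trial batch to learn how many survive replating. Use that yield to set the number of BSA wells for your tube assay.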